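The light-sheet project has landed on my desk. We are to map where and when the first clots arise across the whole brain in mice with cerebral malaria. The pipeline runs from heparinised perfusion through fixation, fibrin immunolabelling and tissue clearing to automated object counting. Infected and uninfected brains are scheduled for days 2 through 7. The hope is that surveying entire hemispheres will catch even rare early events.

Scanning more tissue cannot recover anything that left during preparation. The first coagula move about and break up, and our pipeline starts by rinsing the vessels. I would probably get an excellent map of firmly lodged thrombi with a starting date that is too late, while the rinsed controls looked reassuring.

For timing, I need a live two-photon arm with infected and uninfected mice and no heparin. Each gets 100 µL of 1.5 mg/mL green fluorescent fibrinogen intravenously at 48 and 24 hours before viewing, plus 4 mL/kg of 2% Evans blue intraperitoneally. Through thinned skull, I will sample four to six fields and make 15–45-minute movies, distinguishing travelling bright aggregates from stationary blockages.

Those brains can then enter the clearing pipeline. Since there is no direct proof of washout, I want to see whether animals with coagula on film come out blank afterwards.

The movies will date first coagula in superficial cortex only. I will label the light-sheet results separately as the timing and distribution of perfusion-resistant deposits.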